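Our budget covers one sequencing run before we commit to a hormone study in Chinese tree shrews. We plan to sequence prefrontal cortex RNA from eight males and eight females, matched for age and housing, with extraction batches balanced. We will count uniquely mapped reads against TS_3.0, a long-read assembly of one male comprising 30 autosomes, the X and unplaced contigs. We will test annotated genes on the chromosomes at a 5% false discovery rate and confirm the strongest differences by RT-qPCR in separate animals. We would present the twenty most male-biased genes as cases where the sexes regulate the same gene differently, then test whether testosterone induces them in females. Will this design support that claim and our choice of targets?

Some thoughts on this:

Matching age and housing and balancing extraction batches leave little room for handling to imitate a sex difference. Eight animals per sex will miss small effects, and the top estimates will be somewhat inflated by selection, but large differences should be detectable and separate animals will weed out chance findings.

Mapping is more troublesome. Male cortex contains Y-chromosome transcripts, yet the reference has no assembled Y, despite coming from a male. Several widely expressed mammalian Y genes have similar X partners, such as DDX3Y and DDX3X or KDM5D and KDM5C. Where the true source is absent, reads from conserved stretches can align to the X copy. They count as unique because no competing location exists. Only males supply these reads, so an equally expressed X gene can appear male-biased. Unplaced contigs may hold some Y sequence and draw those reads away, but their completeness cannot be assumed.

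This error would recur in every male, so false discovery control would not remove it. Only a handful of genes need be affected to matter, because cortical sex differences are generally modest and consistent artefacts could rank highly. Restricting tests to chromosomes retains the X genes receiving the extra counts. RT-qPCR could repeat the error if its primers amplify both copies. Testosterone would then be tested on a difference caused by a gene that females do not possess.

All of this assumes that the Y sequence was omitted or left unplaced. Yet the sequenced male's Y reads went into the assembler, and repeats or similarity to the X could have joined them to another chromosome. A gene labelled X or autosomal might then itself be a Y gene. It would map uniquely, rank near the top and pass even copy-specific RT-qPCR. Adding missing Y transcripts would not help, because this one is already in the reference.

Whether that has happened cannot be told from the chromosome list. Nor can RNA settle it, since a silent gene and an absent gene both give no reads. DNA distinguishes them.

The design therefore does not yet support the claim or the targets, although the number affected is uncertain. Keep the sequencing run, with two precautions. Test each candidate, whatever its label, by copy-specific PCR on genomic DNA from several animals of each sex, replacing any that amplify only in males. Then confirm the survivors' expression differences with primers that exclude Y relatives before giving testosterone.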